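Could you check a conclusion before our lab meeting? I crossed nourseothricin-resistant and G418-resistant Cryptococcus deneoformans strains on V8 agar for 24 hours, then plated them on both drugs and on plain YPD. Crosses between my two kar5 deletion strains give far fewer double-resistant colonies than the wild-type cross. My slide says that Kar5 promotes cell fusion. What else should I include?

Hold that claim until you have watched the cells. Each colony needs a fusion event followed by outgrowth. In C. deneoformans, nuclei often merge soon after cells do, and losing Kar5 can cut colonies three- to fourfold with cell fusion intact. The ability to form dikaryons does not ensure that these products grow.

1. Run wild-type, one-mutant and two-mutant crosses together, since one mutant parent can cause the full drop. Add mutant platings with three to four times more cells.
2. Divide double-resistant counts by YPD counts, correcting for dilution. The mutant frequency over the wild-type frequency is R.
3. Most importantly, label one parent fluorescently. At 24 hours, score about 100 pairs joined by conjugation tubes for signal in both cells. The mutant fraction over the wild-type fraction is F.

Low F would support your slide. If F is near 1 and R is low, write "Kar5 promotes recovery of fusion products." Failed outgrowth remains an inference, so look for unfused nuclei and follow individual products to see whether they divide.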